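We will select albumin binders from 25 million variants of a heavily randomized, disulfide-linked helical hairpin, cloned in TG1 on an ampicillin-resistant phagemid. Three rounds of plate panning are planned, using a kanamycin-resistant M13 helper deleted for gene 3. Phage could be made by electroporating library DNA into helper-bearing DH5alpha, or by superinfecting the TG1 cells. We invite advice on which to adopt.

Review: The options differ in whether the product can get back into the cells that make it. In a diverse pool, that return path could let a minority of damaging genes circulate until even the carriers of harmless ones produce poorly.

TG1 offers such a path through its F pili, and extensive randomization around disulfides is a plausible source of damaging variants. Superinfection can leave a library of this kind several orders of magnitude short of its parent's titer. A failed panning might then be blamed on the scaffold when the binders were scarcely present in the input. Production in F-negative cells can restore the yield, although the evidence is limited and does not prove reinfection, because both the strain and the helper delivery differ.

With no yield data for this library, I favour the first option. Please specify that plasmid will be purified from TG1 grown without helper, then electroporated into DH5alpha already holding the helper genome. Require 75 million transformants, for about 95% retention if clones are evenly represented. Production should run overnight at 32°C under 50 µg/mL ampicillin and 70 µg/mL kanamycin. TG1 is still needed to titer stocks and recover eluted phage, so budget a plasmid preparation and an electroporation for each round.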